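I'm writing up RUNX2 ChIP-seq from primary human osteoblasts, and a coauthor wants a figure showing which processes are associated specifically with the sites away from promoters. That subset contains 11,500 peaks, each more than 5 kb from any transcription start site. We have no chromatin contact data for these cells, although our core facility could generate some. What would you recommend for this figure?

You can make it with public data. Contacts pooled from other cell types generally serve well for enrichment, so a new experiment is unlikely to repay its cost.

Collect DNase hypersensitive sites and CAGE enhancers from many tissues and cut out the 5 kb promoter windows. Resist rounding short elements up to 1 kb, which seldom helps and often harms. Attach targets using the union of direct ChIA-PET contacts, CAGE correlations and DNase correlations, with several genes allowed per element. This captures regulation that bypasses the adjacent gene.

Many of your peaks will still match nothing. Put each of those with the gene whose start site is nearest. It may feel more rigorous to exclude them, but the catalogs are patchy, and exclusion sacrifices the sensitivity you need to improve on plain nearest-gene annotation. All 11,500 should enter the test.

Use Poly-Enrich, which accounts for how much sequence each gene receives. Omitting promoter peaks suits your coauthor's question. In the legend, explain that the figure describes processes and does not establish individual RUNX2 targets.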